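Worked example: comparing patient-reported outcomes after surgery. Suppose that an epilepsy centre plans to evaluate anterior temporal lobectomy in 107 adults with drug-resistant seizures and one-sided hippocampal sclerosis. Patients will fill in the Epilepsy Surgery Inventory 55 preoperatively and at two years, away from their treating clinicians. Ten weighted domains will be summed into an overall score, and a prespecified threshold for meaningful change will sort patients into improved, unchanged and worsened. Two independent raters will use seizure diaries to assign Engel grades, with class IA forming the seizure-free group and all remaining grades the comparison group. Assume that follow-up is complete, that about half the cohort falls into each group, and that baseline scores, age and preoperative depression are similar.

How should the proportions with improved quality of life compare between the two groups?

It helps to follow a patient through the two years. She completes the first questionnaire while living with unpredictable seizures, then goes through surgery, recovery and months of waiting to see whether they return. If they do not, she gradually worries less and may regain driving, work and independence. By two years, the surgical discomfort and early relief have largely passed, and she is describing her settled daily life, away from clinicians she might wish to please. That is the state you want to measure.

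One concern is that her Engel grade may not describe how she is living when she answers. Class IA requires complete seizure freedom since surgery, so someone with only auras, or with an early relapse followed by a long remission, joins the comparison group and may feel much better. This will narrow the gap. To erase it, nearly the whole comparison group would have to benefit as much as the seizure-free patients, which is unlikely when it also includes people with continuing disabling seizures and the restrictions that follow.

Another is that a seizure-free patient may wake each day to poorer verbal memory, low mood or difficulty adjusting to being well, and so miss your threshold. That will happen to some. However, both groups had the same operation, and their baseline scores and depression are similar. These costs would have to fall much more heavily on the seizure-free group to cancel its gains across several domains, and nothing here suggests that they would.

You should therefore expect a clearly higher proportion with meaningful improvement in the class IA group, with more unchanged or worsened patients in the comparison group. Some seizure-free patients will not improve, and an appreciable share of the others will. The exact percentages depend on your threshold, but with about 53 per group, a gap of roughly 25 to 30 percentage points would usually be detectable.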